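A hasty reader of force microscopy data might conclude that an artery's sugary coat has thinned, when patches have actually lost it. A model that insists on a coat reports a short one even on bare cells, and exaggerates their stiffness.

Similarly, NMR binding fits usually require signals from free and bound protein to decay equally fast. When the bound signal decays faster, the fit reports less complex, and binding looks too weak. In both cases, an adjustable quantity pays for a false constraint.

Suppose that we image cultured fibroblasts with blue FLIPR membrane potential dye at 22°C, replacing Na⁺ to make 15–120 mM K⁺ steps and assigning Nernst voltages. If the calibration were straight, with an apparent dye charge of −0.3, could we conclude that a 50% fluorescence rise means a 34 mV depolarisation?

The constraint here is that K⁺ dominates the potential, and the adjustable quantity is the dye's charge. If fibroblasts depolarise less than Nernst predicts, the dye looks insensitive and responses are inflated. A charge of −0.7 would give only 15 mV.

With K⁺ dominant, a Nernst fit above 10 mM can match voltage clamp to about 10%, but always compare its charge with −0.7. Magnitudes of 1 or more suggest underestimated changes, while those well below 0.6 may mean overestimation by twofold or more. Since that benchmark comes from other cells, it raises only a suspicion here. Before reporting 34 mV, record fluorescence under perforated-patch voltage clamp.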